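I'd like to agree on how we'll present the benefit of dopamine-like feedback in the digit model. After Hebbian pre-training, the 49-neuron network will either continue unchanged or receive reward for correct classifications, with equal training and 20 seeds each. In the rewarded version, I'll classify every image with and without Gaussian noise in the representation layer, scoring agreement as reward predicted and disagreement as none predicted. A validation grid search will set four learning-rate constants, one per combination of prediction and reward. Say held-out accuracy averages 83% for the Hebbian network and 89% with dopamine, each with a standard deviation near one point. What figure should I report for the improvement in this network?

Report an improvement of 6 percentage points in held-out accuracy, from 83% to 89%, with a 95% confidence interval of roughly 5.4 to 6.6 points.

For the interval, a standard deviation of one point over 20 seeds gives a standard error of about 0.22 for each mean, and about 0.32 for their difference. The gain is nearly twenty times that, so seed luck won't explain it. If each pair of runs branches from the same pre-trained network, calculate the interval from the 20 paired differences instead. The mean gain will be the same either way.

The thing I'd pause over is that the rewarded version gets four tuned constants while the Hebbian one simply carries on. Could picking the best grid point have inflated the 89%? That would matter if you chose the constants on the images used for the final score. But you're choosing them on validation data, so any lucky fit to those images won't carry over to the held-out set. Even on the validation set, picking among noisy runs with this much scatter would buy only a point or two. And the constants are part of the reward rule, so setting them is part of building the method you're testing.

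Could it just be extra practice? No, both versions get equal training after pre-training, at the same network size. The noisy pass and the reward signal are what you deliberately added, so their combined effect is the thing we want to measure. I don't see anything to subtract.

I'd write: "In the 49-neuron network, dopamine-like feedback raised held-out accuracy from 83% to 89% compared with continued Hebbian training, a gain of 6 percentage points (SD about 1 point, 20 seeds per condition)." You could add that errors fell from 17% to 11%, a relative reduction of about 35%.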